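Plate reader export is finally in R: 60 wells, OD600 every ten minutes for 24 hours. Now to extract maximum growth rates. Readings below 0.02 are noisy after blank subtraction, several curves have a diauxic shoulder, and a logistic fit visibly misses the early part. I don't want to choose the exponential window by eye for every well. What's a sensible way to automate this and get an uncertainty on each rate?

Use a sliding-window regression of ln(OD) against time in hours, and take the steepest slope as each well's maximum growth rate. This assumes only a short stretch of exponential growth, so the curve needn't be logistic.

Subtract the blank and start each curve where it stays above 0.02. Fit every run of seven consecutive points, which spans one hour, then refit over the steepest window plus adjoining windows with slopes within 95% of it. That softens the upward bias from picking a maximum. The growthrates package implements essentially this approach in fit_easylinear(time, od, h = 7, quota = 0.95), and all_easylinear handles the whole plate. Aim for a window covering at least one doubling, so use 12 to 18 points for slow growers.

For diauxic curves, decide which phase you want, since the steepest window could fall in either. Usually it's the first, which you can isolate with a common OD ceiling below the shoulder. If the shoulder moves between wells, split each curve at the dip in its rolling slope.

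For each well, use the slope's confidence interval as a measure of fit precision. It will be optimistic because neighbouring residuals are correlated and you selected the window. For comparing strains, average technical wells within each independent culture and calculate a t interval across cultures, ideally at least three on different days. Wells from a single culture only give you technical uncertainty.

Before trusting the numbers, plot all 60 log curves with their fitted segments using facet_wrap. Inspect fits with R squared below about 0.98 or windows right at the cutoff, where blank errors matter most. Then rerun with a cutoff of 0.03 and windows of five and nine points. If rates shift by more than about 10%, check the blanks and widen the window. If they remain jumpy, fit_spline in the same package estimates the maximum slope from a smoothed log curve.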